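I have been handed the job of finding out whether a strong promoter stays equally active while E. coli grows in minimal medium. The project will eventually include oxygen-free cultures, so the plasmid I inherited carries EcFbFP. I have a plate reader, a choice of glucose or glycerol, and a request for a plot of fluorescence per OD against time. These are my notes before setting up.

What would I conclude if that plot sloped downward? Very little, because heavily expressed EcFbFP can fade in minimal medium under a constant promoter, especially with glycerol. Some of the protein gets degraded. Flavin supply might lag too, although that is unproven. PpFbFP shares the problem, and a degradation tag will not cure it.

My first task is therefore cloning. I need an iLOV version and a YFP version, with promoter, vector and host unchanged. I will grow both with air, on the carbon source we intend to use, at several induction levels.

Since iLOV is dim, I must subtract the fluorescence/OD of nonexpressing cells. Then I will fit the logarithm of the corrected ratio against time, using only the stretch where ln(OD) is straight. I will credit a trend to the promoter only if YFP shows it too. If they disagree, I will blot equal biomass from three exponential time points to distinguish falling protein from dark protein.

Before trusting numbers from the oxygen-free cultures, I also need to check iLOV against mRNA there.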